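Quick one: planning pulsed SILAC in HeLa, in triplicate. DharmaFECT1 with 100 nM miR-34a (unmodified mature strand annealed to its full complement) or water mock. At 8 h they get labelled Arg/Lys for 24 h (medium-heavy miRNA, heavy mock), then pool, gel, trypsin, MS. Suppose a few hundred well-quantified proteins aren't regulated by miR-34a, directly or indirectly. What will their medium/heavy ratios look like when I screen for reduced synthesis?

My starting point is that medium/heavy compares protein made during the pulse, so an unaffected protein should sit near 1 after normalisation. But being unaffected by miR-34a isn't the same as being unaffected by this duplex, which contains two unmodified strands that Argonaute could load.

Argonaute favours the strand whose 5′ end is less stably paired. Mature miR-34a begins UGGC and ends UUGU, so its full complement begins ACAA, at the weaker end. The 5′ U helps miR-34a, but a 5′ A is also accepted well, and no mismatch or modification disfavours the complement. I therefore expect substantial passenger loading, possibly matching or exceeding the intended strand. At 100 nM, even a minority share could repress targets. Its seed would be about CAACCAG, recognising CUGGUUG in 3′ UTRs, depending on the exact ends. Counting shorter matches, I'd roughly expect several percent to a fifth of messages to carry a site, with only some responding.

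I also consider the water mock, which doesn't control for RNA delivery or competition for Argonaute. Displacing endogenous miRNAs would modestly raise their targets, however, and normalisation removes a uniform slowing of translation, so these are less likely to give convincing downward hits.

So I expect most of those few hundred proteins to cluster near 1, but with a real low tail, roughly a handful to a few dozen at perhaps 0.6 to 0.85, enriched for passenger seed sites. They will recur across triplicates and look like miR-34a targets. I would switch to a mimic with an inactivated passenger, such as one with a blocked 5′ end, lower the dose and use a control duplex. If this duplex must stay, I would test the reduced proteins for both strands' seed matches and confirm hits with a redesigned mimic.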